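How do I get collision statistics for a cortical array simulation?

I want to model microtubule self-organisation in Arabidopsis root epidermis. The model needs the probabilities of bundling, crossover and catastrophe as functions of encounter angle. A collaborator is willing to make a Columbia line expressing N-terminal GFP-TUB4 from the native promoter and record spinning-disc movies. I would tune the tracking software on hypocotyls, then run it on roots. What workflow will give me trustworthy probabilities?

Best answer: Talk to your collaborator before the cloning starts, because the construct matters more than the tracker. With wild-type TUB4, that reporter will show microtubules in your hypocotyl training movies but sit in the cytosol in roots. You would have no usable root encounters to count.

Ask for the T166A substitution, which gives strong labelling of root microtubules. The recipe is full-length TUB4 cDNA with Thr166 changed to alanine, placed in pGWB6, with 35S replaced by the 1535 bp preceding the TUB4 start codon.

Have them confirm filaments in the root epidermis next to the wild-type fusion. Subtle reporter effects would feed straight into your model, so also compare root elongation and twisting with untransformed plants, and check dynamics against an independent marker.

Tune the software on root movies, which may retain some diffuse background, and verify a subset of events by eye. Bin encounters by angle, divide each outcome count by the bin total, and resample whole roots for confidence intervals. Fit the simulation to those probabilities from the validated T166A line.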